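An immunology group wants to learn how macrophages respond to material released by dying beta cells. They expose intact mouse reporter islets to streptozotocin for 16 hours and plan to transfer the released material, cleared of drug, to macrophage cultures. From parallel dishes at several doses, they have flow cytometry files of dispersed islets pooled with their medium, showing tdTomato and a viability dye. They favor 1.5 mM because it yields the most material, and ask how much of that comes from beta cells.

Suppose a vehicle sample contains N cells, with fractions b living beta and n living non-beta. Treatment leaves proportions Sb and Sn of these alive. Dying cells lose tdTomato, so only survivors can be typed.

If dead and shed cells are recovered equally well, which counting beads can check, the total remains N. The treated living fractions are then:

b′ = N × b × Sb / N, giving Sb = b′/b.

n′ = N × n × Sn / N, giving Sn = n′/n.

The beta-cell share of treatment-induced deaths follows:

Share = b(1 − Sb) / [b(1 − Sb) + n(1 − Sn)].

Reasoning from GLUT2 uptake sets Sn to one, making the share 100%. Yet near 1.5 mM, expect both survival values to approach zero. The share then becomes b/(b + n), merely the islet's original composition, and the macrophages would receive material from every cell type.

The group should calculate both values at each dose and choose one where Sb falls while Sn remains near one. That is probably around 1 mM, although the evidence is thin and their own titration should decide.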